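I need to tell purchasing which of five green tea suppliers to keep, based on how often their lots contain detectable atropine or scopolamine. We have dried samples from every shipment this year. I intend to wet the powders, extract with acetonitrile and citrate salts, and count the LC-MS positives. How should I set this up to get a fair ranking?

Settle the extraction first, or lightly contaminated lots may count as clean. Wetting markedly weakens these signals, probably because the charged alkaloids remain in the discarded water. Begin by shaking 2.5 g of dry powder in 20 mL of acetonitrile alone for 30 minutes before salting. The evidence is slim and comes from spikes, so compare wet and dry preparations by raw peak area at equal acetonitrile volumes, and check contaminated leaf against acidified aqueous methanol. Add water only if your comparison supports it, then rank suppliers using one verified reporting limit.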